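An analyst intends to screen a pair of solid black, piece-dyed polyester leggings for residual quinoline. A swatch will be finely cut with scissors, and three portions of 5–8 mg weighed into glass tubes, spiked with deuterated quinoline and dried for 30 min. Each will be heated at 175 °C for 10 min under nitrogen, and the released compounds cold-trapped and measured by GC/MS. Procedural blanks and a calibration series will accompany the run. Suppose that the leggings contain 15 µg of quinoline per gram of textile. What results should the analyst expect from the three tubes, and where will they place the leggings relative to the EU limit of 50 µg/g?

All three tubes should give close to 15 µg/g, roughly 12–18 µg/g with ordinary analytical scatter. That places the leggings at about 30% of the EU limit.

The portions will contain 75–120 ng of quinoline, which is readily measured by GC/MS. At 175 °C, polyester is well above its glass transition, so this small, volatile molecule diffuses quickly out of the thin fibres. The deuterated standard corrects for trapping losses and instrument response, and dividing by each portion's mass puts the tubes on the same basis.

A few milligrams from one spot could misrepresent a garment with prints or panels of different fabrics. These leggings, however, are one colour and piece-dyed, so the cloth took up its quinoline from a common dye bath, and fine cutting averages out small local differences. The swatch would have to contain less than a third of the garment's average concentration to conceal an exceedance, which is implausible for evenly dyed fabric. The leggings will screen comfortably below 50 µg/g.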